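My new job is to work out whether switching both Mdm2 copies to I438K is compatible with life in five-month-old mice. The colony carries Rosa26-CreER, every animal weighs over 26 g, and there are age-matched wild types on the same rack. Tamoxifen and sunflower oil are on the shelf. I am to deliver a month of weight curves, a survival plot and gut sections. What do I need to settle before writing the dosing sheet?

Ordinarily I'd inject intraperitoneally and trust healthy wild types to clear the procedure, but they can't show harm that also requires the mutation. In this line, that route damages the mutants' gut and drives weight down to humane endpoints. Identical subcutaneous doses flip the allele efficiently and leave weight and gut essentially normal. I'd be calling a survivable genotype lethal. If a comparable allele ever looks lethal after intraperitoneal dosing, I'll compare routes before believing it. My sheet will specify subcutaneous tamoxifen, 3 mg the first day and 2 mg on each of the next three.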